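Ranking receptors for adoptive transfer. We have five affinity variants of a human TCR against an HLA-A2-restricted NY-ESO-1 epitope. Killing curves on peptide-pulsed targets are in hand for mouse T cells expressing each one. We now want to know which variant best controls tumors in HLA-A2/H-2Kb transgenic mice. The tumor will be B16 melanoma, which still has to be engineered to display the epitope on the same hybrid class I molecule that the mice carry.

1. Build the target as a single-chain trimer with human β2m, native Y84 and H74L. The familiar choices of mouse β2m with Y84A or a disulfide trap can leave this chimera entirely unrecognized, so that all five receptors would look useless. Join the human β2m leader, the epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored chimeric heavy chain. Count positions from the mature heavy chain. Coexpressing whole antigen is an unreliable substitute, even with a ubiquitin tag, possibly because mouse cells process or load the epitope poorly.

2. Make an otherwise identical trimer with an irrelevant epitope, so that you can tell whether responses depend on the peptide.

3. Test the T cells on pulsed cells carrying the untethered heavy chain, pretreated with IFN-γ if HLA is low. This distinguishes faulty T cells from a faulty trimer.

4. Stain for human β2m to confirm that both trimers reach the surface. Staining alone does not establish recognition.

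5. Pilot killing and cytokine assays on both lines, including undiluted supernatant because the signal may be near background. Support for the design is limited to one epitope and TCR family, so yours needs its own check.

6. If recognition fails, change β2m species and groove substitutions independently, and select by specific response. It is unknown which feature restores recognition.

7. Add a nearly nonbinding TCR. Abundant tethered antigen can flatter poor receptors and blur the ranking, to a degree that varies between tumor lines.

8. Compare engineered and parental tumor growth in the transgenic mice. Human β2m need not provoke rejection, but any spontaneous regression could be mistaken for efficacy.

9. Rank the variants at equal T-cell doses against the nearly nonbinding control. The ranking applies to tethered antigen and does not establish recognition of naturally processed NY-ESO-1.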